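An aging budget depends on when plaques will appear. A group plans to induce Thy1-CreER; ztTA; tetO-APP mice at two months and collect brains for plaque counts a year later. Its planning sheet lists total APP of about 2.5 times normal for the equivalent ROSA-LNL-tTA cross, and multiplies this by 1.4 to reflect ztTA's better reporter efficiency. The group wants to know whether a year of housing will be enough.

Total APP on a blot is endogenous protein plus the output of steps that must all succeed. As a rough model, write

F = 1 + A × e × t × r,

where A is the maximum added expression, and e, t and r, each between zero and one, represent excision, tTA production and responder activation.

A reporter cross has its own values for these factors, so its efficiency cannot rescale F. If any factor is zero, F = 1, whatever the promoter. That is the sensible expectation for ztTA with neuronal CreER and tetO-APP, although the evidence is limited and the cause unknown. Without transgene expression, longer housing will produce no plaques.

Therefore start with ROSA-LNL-tTA and measure before budgeting. Two weeks after induction, test about four triples and matched controls with 6E10, including a positive lysate. Then use Y188 to obtain

F = (sample APP/GAPDH) / (mean nontransgenic APP/GAPDH).

Expect about 2–3. Plaques within a year typically need 5–10, depending on the mutations, so even the working converter probably misses this deadline.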